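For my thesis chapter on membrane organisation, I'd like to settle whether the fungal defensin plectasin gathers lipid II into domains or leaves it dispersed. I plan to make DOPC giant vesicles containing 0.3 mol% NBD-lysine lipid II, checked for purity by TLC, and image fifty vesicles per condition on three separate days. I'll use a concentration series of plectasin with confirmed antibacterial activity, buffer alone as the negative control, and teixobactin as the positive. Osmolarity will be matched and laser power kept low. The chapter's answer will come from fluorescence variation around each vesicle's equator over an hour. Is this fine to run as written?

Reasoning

Matched osmolarity, low laser power and three days of replication leave me little worry about deformation, bleaching or sampling. The harder issue is whether a uniform ring would really mean dispersed lipid II.

This assay suits teixobactin, which grips the pyrophosphate and first sugar, largely ignores the stem peptide carrying the dye, and builds assemblies large enough to see optically. Plectasin also binds the pyrophosphate, but it is a folded protein whose contacts extend to the stem peptide. NBD on the lysine removes a positive charge and adds bulk near that region. It could weaken binding or, even with binding intact, hinder the packing of neighbouring complexes. TLC would not reveal this, antibacterial activity concerns unlabelled lipid II, and teixobactin would cluster the probe regardless.

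Even if the label is harmless, plectasin might form patches below the roughly 250 nanometre optical limit. Many small patches would average into a smooth equator, however many vesicles were imaged. Plectasin also has an acidic patch, so divalent ions could influence its assembly, and activity in growth medium would not guarantee the same behaviour on neutral DOPC in plain buffer.

These possibilities all lead to the same outcome: the controls work, plectasin looks like buffer, and the chapter wrongly concludes that lipid II stays dispersed. Visible domains would be informative, but I think a false negative is a substantial risk, although I cannot be sure which cause would dominate.

So I would not run this as the sole deciding experiment. I would base the conclusion on atomic force microscopy of supported bilayers containing unlabelled lipid II, and run both assays with and without about a millimolar of calcium. Uniform fluorescence alone would establish only that the labelled analogue forms no optically resolvable domains under those conditions.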